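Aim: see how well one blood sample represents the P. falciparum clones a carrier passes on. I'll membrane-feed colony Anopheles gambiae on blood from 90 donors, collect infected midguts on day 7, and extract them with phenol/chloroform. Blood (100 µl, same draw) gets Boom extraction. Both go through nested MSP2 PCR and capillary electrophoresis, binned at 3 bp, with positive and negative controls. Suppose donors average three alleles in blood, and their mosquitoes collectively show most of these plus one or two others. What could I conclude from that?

One blood sample would capture much of what a carrier transmits, but would underestimate it. Most clones detected in blood reach mosquitoes, and one or two further clones per donor are infectious despite going undetected. With three alleles in blood and four or five overall, blood typing misses roughly a quarter to two fifths of the detected total.

This makes biological sense. Blood PCR is dominated by abundant asexual parasites, so a minority clone, or one circulating mainly as sparse gametocytes, can fall below detection. In a mosquito, that clone can found an oocyst containing thousands of genome copies, with few competing templates. Colony mosquitoes have no other source of parasites, and the blood meal has been digested by day 7.

Could the extra alleles be typing artefacts? The assay would have to generate false peaks regularly in midguts but not in blood. Both use the same primers and sizing, and extraction chemistry affects yield without changing allele length. Capillary sizing is normally precise to about a base, well within the bin width, while stutter appears as recognisable small peaks beside a main one. With clean controls, these errors are unlikely to supply one or two distinct alleles per donor.

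The counts remain minimum estimates because different clones can share an allele size. Report, for each donor, the fraction of mosquito alleles also found in blood, alongside the number of infected midguts typed.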